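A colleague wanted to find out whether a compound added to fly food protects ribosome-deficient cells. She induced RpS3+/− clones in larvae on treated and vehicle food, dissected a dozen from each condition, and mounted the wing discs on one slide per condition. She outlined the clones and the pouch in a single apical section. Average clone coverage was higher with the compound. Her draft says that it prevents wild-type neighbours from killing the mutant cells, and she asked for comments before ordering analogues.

The analogues should wait, because the sex of these larvae is unknown. Females retain much more Minute tissue in the pouch than males do, and two samples of a dozen can easily differ in sex ratio. The expected false difference is the female–male coverage gap multiplied by the difference in female fraction. Nine females in one group and five in the other would produce a third of that gap with an inactive compound.

She should sort larvae before dissection and compare treated females with vehicle females, or males with males, within each heat-shock batch. Vehicle siblings of both sexes would let her check the gap, which so far rests on one laboratory's work.

The claim about killing needs its own measurement. Coverage can differ while border death stays the same, as it appears to between the sexes. She should stain for apoptosis, image down to the basal surface, and score the dying fraction of losers within about 8 µm of winners and in clone centres. Higher coverage with unchanged border death would point towards growth.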